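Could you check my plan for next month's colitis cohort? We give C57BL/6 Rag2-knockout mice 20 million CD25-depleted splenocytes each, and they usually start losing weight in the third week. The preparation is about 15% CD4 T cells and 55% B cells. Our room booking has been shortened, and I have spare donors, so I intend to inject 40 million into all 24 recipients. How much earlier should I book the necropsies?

Keep the cohort at 20 million, because 40 million may prevent colitis altogether. Your percentages would stay fixed, but conventional CD4 cells would rise from 3 million to 6 million. A pool that large, accompanied by B cells and the CD25−Foxp3+ cells that escape depletion, can rebuild regulatory T cells after transfer. If you need more T cells, remove the B cells or purify CD4 cells first. The threshold is poorly mapped, so pilot any increase beside your usual dose and compare colon histology around day 28.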